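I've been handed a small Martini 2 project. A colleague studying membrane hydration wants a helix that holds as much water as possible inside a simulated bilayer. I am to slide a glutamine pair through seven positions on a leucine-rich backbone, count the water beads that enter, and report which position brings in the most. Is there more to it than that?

I should count the water and report the position with the highest average. I'll simulate each helix alone for 1 μs and count water beads within 2.5 nm of it laterally and 2.0 nm of the midplane, with a fully hydrophobic helix as the baseline. Neighboring positions may differ by only a few percent, so replicas are where my effort should go.

A depth series does make me pause. If the goal were helping a peptide across, water could mislead me, because central polar residues lower that barrier partly by emptying the midplane of tails while adding no water. Not all groups find the same thing, and I would want my own barrier calculations before choosing a helper.

But nothing is crossing in this project. My colleague wants hydration, and the count measures it directly, so tail numbers couldn't change the answer. I expect an intermediate position to win, though I'll let the runs decide. I'll queue all seven and send over the wettest, with its error bar.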